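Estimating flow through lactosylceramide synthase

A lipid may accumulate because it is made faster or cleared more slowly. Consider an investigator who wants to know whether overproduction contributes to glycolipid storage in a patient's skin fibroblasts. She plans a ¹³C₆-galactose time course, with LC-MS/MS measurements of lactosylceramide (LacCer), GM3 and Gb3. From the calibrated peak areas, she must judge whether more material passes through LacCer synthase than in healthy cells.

Any estimate of flow depends on a complete count of labeled product. Fibroblasts put two labeled hexoses into most of their labeled LacCer and GM3, even when glucose is plentiful. Treating M+6 as the only product discards upwards of two thirds of those molecules before the calculation begins.

Cultures should receive 2.5 mM tracer in normal DMEM with 25 mM glucose. Restricting glucose to limit isotope dilution may backfire by lowering incorporation. Samples are taken at several times from 7 to 38 hours, and singly charged precursors are monitored at steps of 6.02 per labeled hexose.

Because LacCer is used up in forming GM3 and Gb3, label in those products has also passed through the enzyme. With each term in moles per milligram of protein, the calculation is:

Total labeled product = LacCer(M+6 + M+12) + GM3(M+6 + M+12) + Gb3(M+6 + M+12 + M+18).

Healthy lines differ among themselves, so several are harvested on the patient line's schedule. If the patient's total consistently rises faster than all of theirs, the investigator should pursue overproduction as a contributor to storage.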